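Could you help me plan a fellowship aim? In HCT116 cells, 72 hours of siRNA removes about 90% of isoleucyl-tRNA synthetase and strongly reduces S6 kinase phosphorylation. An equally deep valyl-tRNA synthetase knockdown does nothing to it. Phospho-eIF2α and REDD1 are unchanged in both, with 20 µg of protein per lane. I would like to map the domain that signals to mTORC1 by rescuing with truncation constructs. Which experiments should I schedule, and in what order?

First measure protein synthesis in both knockdowns at 72 hours. If translation is the cause, your truncations could simply map the parts needed to charge tRNA.

Your blots cannot settle this, because both markers can look normal when about 70% of synthesis is lost. Phospho-eIF2α reports just one route to inhibition. REDD1 abundance reflects synthesis divided by the degradation constant, and both can adapt over days. Loading 20 µg per lane also conceals proteome-wide losses. The evidence for this failure is narrow, so only labeling will tell you your own deficit.

1. Label for two hours with [³⁵S]methionine/cysteine in medium replete with nutrients and serum. Include non-targeting cells and background wells given 100 µM cycloheximide 30 minutes beforehand.

2. Count acid-precipitable label and normalize to cell number or protein. Relative synthesis is (knockdown − background)/(non-targeting − background).

3. Compare the two enzymes. Equal depletion can have very different effects on translation. If the valyl knockdown spares synthesis, its normal signaling does not make the isoleucyl enzyme special.

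4. Deplete Raptor and label those cells too. Since mTORC1 controls translation, this estimates how much of any decline could follow from the signaling defect.

5. If synthesis is down, titrate cycloheximide to bracket the deficit for all 72 hours, replacing drug and medium daily. A short exposure cannot model days of depletion. Confirm with lactimidomycin, which acts differently.

6. Report phosphorylated S6 kinase, total S6 kinase and their ratio. Prolonged inhibition can lower the total, making the phospho band misleading alone.

If the inhibitors reproduce your phenotype, reduced translation could explain it, and I would rethink the aim. If they do not, general inhibition is unlikely and mapping becomes more reasonable. Even then, write the aim to allow for selective loss of a regulator as well as a non-translational function.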